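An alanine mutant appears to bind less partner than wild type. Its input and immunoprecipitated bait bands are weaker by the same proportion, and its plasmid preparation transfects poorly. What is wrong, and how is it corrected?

Most likely nothing is wrong with binding. The poor plasmid preparation gives less mutant protein, so you immunoprecipitate less bait and recover less partner. The proportional drop in input and precipitated bait shows that the pull-down itself works equally well. Using unsaturated exposures, subtract the control background and divide the partner signal by the bait signal in each immunoprecipitate. If the ratios match, there is no evidence of a binding defect.

To correct it, prepare both plasmids side by side from fresh colonies with an endotoxin-free kit. Look for an A260/A280 of about 1.8 to 1.9 and an A260/A230 above 2, and run a gel to confirm that the DNA is mostly supercoiled and the amounts agree. RNA or genomic DNA can inflate the absorbance reading, so you may have been transfecting less plasmid than you thought. Sequence the whole mutant plasmid too, since mutagenesis can introduce changes outside the insert.

Repeat with a little GFP plasmid, about 5 to 10% of the DNA, to compare transfection. If bait levels still differ, titrate the wild-type plasmid down to a half and a quarter, keeping total DNA constant with empty vector. This is better than using more mutant lysate, which also adds more partner and background. Check that partner inputs match, particularly if it is cotransfected, because a poor preparation can lower its expression as well.

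If fresh, verified DNA transfects normally but the mutant protein remains low, the substitution may destabilise it. A cycloheximide chase over roughly eight hours is a reasonable first test. If you cannot match expression, compare equal amounts of purified bait in a pull-down from a single lysate.

Conclude that the mutation weakens the interaction only if partner recovery stays lower at matched bait levels across about three independent transfections.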